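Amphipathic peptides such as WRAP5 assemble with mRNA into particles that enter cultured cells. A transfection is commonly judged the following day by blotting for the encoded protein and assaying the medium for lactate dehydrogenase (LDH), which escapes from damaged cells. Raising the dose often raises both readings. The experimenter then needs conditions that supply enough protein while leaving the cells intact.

Most people first reduce the dose, and that is sufficient if expression stays adequate. When it does not, further titration of fresh mixtures overlooks another formulation variable, which is storage time. A dose that releases a fifth or more of cellular LDH when newly mixed may release very little once the assembled particles have spent one to three months at 4 °C.

Calculate peptide in nanomoles as 3 × micrograms of mRNA × charge ratio ÷ positive charges per peptide. For WRAP5, use five charges and ratio 5. Add mRNA to peptide in equal volumes of 5% glucose, incubate for 30 minutes, sonicate for five, and refrigerate for about a month.

Evaluate the batch against fresh particles on a shared plate and blot, since separately normalized blots cannot establish equal potency. Allow four hours of serum-free uptake before adding serum to 10%. At 24 hours, percent toxicity is 100 × (treated − untreated) ÷ (fully lysed − untreated). Choose the older preparation if this value is lower and expression suffices.

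Support is confined to WRAP5, HeLa cells and a short reporter. Other peptide systems require retesting, and the finding does not extend to lipid particles.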